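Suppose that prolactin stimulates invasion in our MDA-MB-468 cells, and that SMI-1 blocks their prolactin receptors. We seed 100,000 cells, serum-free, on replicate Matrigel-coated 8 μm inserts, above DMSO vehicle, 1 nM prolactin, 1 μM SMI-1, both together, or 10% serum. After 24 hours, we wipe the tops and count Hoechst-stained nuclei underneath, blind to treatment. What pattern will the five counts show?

We expect a low count with vehicle, a clearly higher count with prolactin, and counts near vehicle with both SMI-1 alone and prolactin plus SMI-1. Serum will probably give the highest count.

Prolactin at 1 nM, about 23 ng/mL, diffuses up from the lower chamber and activates its receptors, so more cells cross the Matrigel. SMI-1 blocks that response, although incomplete blockade would leave the combination slightly above baseline. On its own, the inhibitor has little to block in serum-free medium. Serum supplies many attractants and growth factors, making it our positive control.

Could the extra nuclei with prolactin simply reflect cell division? These cells take roughly one and a half to two days to double even in full medium, so a modest growth effect over 24 serum-free hours would add little. We can therefore read the rise with prolactin as increased invasion, and its loss with SMI-1 as dependence on the prolactin receptor.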